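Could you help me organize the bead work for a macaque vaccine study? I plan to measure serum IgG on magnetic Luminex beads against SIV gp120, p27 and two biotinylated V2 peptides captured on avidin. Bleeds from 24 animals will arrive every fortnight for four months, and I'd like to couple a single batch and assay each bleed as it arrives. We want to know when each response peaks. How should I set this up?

Plan around how you store that batch. Weeks in the fridge can raise some antigens' signals and lower others, and your biotinylated peptides may be especially variable. That could misplace a peak, and no single plate correction would restore it.

Freezing is the first remedy to try, since these beads tolerate −80°C and one thaw without glycerol.

1. Straight after coupling, block and suspend them in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide.
2. Freeze most as single-use aliquots at −80°C, and refrigerate some of every antigen.
3. After 24 hours, run both sets on one plate against triplicate dilutions of freshly thawed control serum. A gap exceeding replicate scatter suggests freeze-thaw damage.
4. Repeat at four to six weeks, adding freshly coupled beads to show whether either set has moved. Surviving a thaw does not by itself show that freezing prevents drift.

If the frozen beads hold their signal better, thaw one aliquot per run and chart each antigen's control through the final bleed.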